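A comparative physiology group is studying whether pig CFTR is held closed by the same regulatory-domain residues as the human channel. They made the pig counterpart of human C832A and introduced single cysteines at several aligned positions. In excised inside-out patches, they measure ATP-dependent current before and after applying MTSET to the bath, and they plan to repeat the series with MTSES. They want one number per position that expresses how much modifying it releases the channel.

The customary number is current after washout divided by current before treatment. Its weakness is that washing removes free reagent without revealing where the reagent acted. Human C832A retains native cysteines and responds by itself: MTSET raises its current two- to threefold, before or after PKA, and 50 µM MTSES suppresses it severely and irreversibly. Even for the human channel, evidence is slim and labs disagree, so both responses must be measured in the pig parent.

Let the leak-corrected resting current be Mq, where M is the fully phosphorylated current and q is the fraction active without PKA. Suppose MTSET potentiates the whole channel by g, while modification of the new cysteine changes q to q′. The treated current is then gMq′, and subsequent PKA brings it to approximately gM. Two ratios follow:

F = treated/resting = g(q′/q).

A = treated/phosphorylated ≈ q′.

Release means that q′ exceeds q. Because the parent's F supplies g, the evidence for release is a mutant F significantly greater than the parent's. In the human channel, a lasting threefold rise is explained by g alone, while responsive sites reach something like ten- to twentyfold. Report A as well, since it largely excludes g and avoids the noisy resting denominator.

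To obtain these quantities, start with the parent and handle all mutants identically. Record at least three minutes in 1 mM ATP. Apply 50 µM MTSET until the response levels off, and check a higher dose. Wash in ATP, then record the plateau in 75 nM PKA.

If MTSES pushes the pig parent's g toward zero, normalization becomes unreliable, so validate acidic substitutions instead.

The model also predicts that MTSET given after PKA will stimulate mutant and parent similarly. Test that in separate patches, recognizing that agreement cannot exclude direct stimulation. Then use alanine to examine the original side chain and lysine to imitate the adduct.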